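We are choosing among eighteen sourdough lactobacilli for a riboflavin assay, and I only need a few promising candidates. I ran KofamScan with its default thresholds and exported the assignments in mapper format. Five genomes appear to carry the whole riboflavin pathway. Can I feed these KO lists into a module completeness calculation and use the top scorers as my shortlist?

Most people would score the lists directly and take the highest, and here that is right. Extra cleaning becomes necessary when software such as MicrobeAnnotator v2.05 admits every hit to KOfam profiles that have no bit score threshold, letting chance matches fill pathway steps. Your lists came from KofamScan's default assignments, which leave those profiles out, so each call has passed a real cutoff. Calculate completeness with the same module definition for all eighteen strains, rank them, and take the leaders into your assay.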